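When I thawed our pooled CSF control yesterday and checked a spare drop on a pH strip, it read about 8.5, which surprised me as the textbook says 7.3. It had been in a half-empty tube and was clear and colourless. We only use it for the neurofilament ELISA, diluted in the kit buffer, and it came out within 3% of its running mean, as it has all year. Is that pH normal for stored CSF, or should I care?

Yes, that is normal for stored CSF, and you can keep using the pool. The textbook 7.3 applies in the body, where dissolved carbon dioxide balances the bicarbonate. Once CSF is collected, carbon dioxide escapes, and with very little protein to buffer it, the pH readily climbs to 8 or above. A half-empty tube encourages this, and a drop on a strip loses gas faster still.

It shouldn't matter for your ELISA. Neurofilament light is robust in stored CSF, and the kit buffer brings the diluted sample close to the assay's intended pH. A result within 3% of the running mean, after a year of stable values, is good evidence that the control is fine.

Don't try to adjust the pH, as that would alter a control with a useful history. When you next make a pool, freeze single-use aliquots promptly at minus 80 °C in small, well-filled polypropylene screw-cap tubes, and run old and new pools together for a few plates to establish the new mean. I would only revisit this if the control starts drifting, turns cloudy, or is wanted for something sensitive to pH, such as enzyme activity or some metabolite measurements.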